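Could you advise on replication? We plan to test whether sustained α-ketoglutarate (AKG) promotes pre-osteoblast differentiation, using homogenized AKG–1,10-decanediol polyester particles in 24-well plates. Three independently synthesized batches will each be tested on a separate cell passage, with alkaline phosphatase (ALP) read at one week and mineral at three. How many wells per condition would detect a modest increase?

Mistaking wells for independent experiments is the usual danger, but your separate batches and passages take care of that.

What all those batches share is a co-monomer, released mole for mole with the compound you care about. If such a companion acts on cells, it biases every replicate alike, and more wells only measure the bias more precisely. Your companion is decanediol. Particles made from it are readily engulfed and strongly lower ALP, with diol toxicity probably contributing. You would be sizing the experiment for a rise, getting a reproducible fall, and perhaps blaming AKG.

Settle the polymer first, selecting its diol for how well the cells bear it instead of how slowly it hydrolyses. With 1,8-octanediol the particles raise both ALP and mineral. Make your three batches from equal masses of AKG and octanediol, at 120 °C under vacuum for 36 hours. Pilot doses around 60 µg per well in triplicate, beside untreated, diol-only and size-matched PLGA wells. Then use the variation within and between those runs to set your numbers of wells and repeats.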